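A faint blot can make a working clone look like a failure. Cells engineered to make the clock repressor CRY1 can contain less of it than their parents, possibly through feedback, yet repress its targets more strongly. Demanding extra protein discards them.

Malaria researchers can likewise lose the protein that sticks infected red cells to uninfected ones. If they require its transcript to be absent from non-sticky parasites, a trace there disqualifies it. Both screens insist on a trait that genuine cases can lack.

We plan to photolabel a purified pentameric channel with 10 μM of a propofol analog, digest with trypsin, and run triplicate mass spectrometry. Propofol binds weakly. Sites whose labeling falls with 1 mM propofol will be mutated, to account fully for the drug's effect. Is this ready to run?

Not yet. Protection is our equivalent of extra protein or an exclusive transcript, so we risk undercounting pockets. A real site can stay labeled in a 100-fold excess, perhaps because the probe binds more tightly or both molecules fit. How often is unknown.

1. Titrate the probe at 3, 10, 30 and 100 μM, favoring early labeling that plateaus.
2. Rank protected sites labeled at low concentrations first.
3. Keep reproducible, unprotected ones as unresolved, advancing them with structural or functional support.
4. Dock probe and propofol before mutating, since the pocket may lie one or two helical turns from the adduct.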